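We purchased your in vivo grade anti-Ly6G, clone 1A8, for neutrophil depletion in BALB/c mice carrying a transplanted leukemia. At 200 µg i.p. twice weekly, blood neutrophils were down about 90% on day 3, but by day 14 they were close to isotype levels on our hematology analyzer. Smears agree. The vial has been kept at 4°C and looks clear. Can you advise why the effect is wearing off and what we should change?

The likeliest cause is that your mice are making antibodies against 1A8, a rat IgG2a, and clearing it. This commonly appears in the second week. Increased marrow output also contributes, because young neutrophils carry less Ly6G and are harder to deplete. Your day 3 result argues against a faulty vial.

1. Check for clearance. Run an anti-rat IgG ELISA on day 14 serum against naive serum, and count neutrophils before and 24 hours after a dose. High titers with no drop support clearance, which extra antibody rarely overcomes for long.
2. If counts drop but rebound between doses, production is outpacing depletion. Try 200 µg every other day, or the published combination of daily 1A8 with anti-rat kappa (clone MAR 18.5), which improves killing. Pilot this first.
3. Check whether the leukemia is driving granulopoiesis or, if myeloid, contributing to the count. Include treated leukemia-free mice and stain for a leukemia marker.

For flow monitoring, use CD11b, Ly6C and side scatter, or intracellular Ly6G, because injected 1A8 masks surface staining. Check marrow and spleen at endpoint too.

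For your next experiment, I would dose every other day and limit depletion to about a week, using separate early and late cohorts. If you need longer, consider a murinized 1A8 with a matched isotype, although marrow rebound can still occur.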